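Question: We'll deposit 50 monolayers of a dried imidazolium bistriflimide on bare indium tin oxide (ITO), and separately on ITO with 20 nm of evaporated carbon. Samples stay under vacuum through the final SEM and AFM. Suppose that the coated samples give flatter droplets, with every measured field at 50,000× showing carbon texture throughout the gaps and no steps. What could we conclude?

Best answer: Absorbed moisture is the usual worry, but your dried liquid never meets air.

The subtler issue is that wetting a lightly held layer can move it, much as staining dislodges immune cells from the cavity walls of embryonic mouse brain. Ionic liquids open this kind of carbon by about 200 monolayers, and one does so by 100. Droplets on the uncovered ITO then get attributed to carbon, which earlier XPS cannot guard against.

For that to mislead you, the coating must have opened where you measure. Your images come after the full exposure and show it continuous in those very fields.

So read the result in the ordinary way: at 50 monolayers, this liquid wets your carbon-coated surface better than bare ITO. Calculate angles from the AFM profiles, and report both distributions with the dose.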